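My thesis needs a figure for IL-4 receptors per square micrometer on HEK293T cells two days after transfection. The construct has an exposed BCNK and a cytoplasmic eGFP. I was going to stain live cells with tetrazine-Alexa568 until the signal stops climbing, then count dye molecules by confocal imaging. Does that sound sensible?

That plateau can mislead you. At one site in your system, labeling slows abruptly within two minutes, reaching only about 20% by five. Extra dye adds little and can hurt cells. Other labs' results vary, so check yours at 2, 5 and 30 minutes, using 1.6 µM on ice.

Convert membrane signals to molecules using the brightness of eGFP and BCNK-reacted dye, measured by fluorescence correlation spectroscopy. The labeled fraction is dye ÷ (eGFP ÷ 0.8). This is reproducible, though never directly compared with calculated yields. Divide your dye density by that fraction.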